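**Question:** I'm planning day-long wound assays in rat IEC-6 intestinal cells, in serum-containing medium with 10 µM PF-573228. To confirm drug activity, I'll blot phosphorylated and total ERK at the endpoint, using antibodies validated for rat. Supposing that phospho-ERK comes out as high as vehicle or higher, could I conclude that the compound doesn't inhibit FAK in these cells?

**Best answer:** Species cross-reactivity would be many readers' first thought, but your antibodies are validated for rat.

The trouble lies in judging a block by a proxy that answers to other influences. Such a proxy can stay level through compensation, or surge past its usual value, while the intended target remains inhibited. ERK is your proxy for FAK, and it also receives input from serum and its own feedback loops. You could end up abandoning a compound that is doing its job.

So no, that conclusion wouldn't follow. In human Caco-2 cells, the same treatment can increase phospho-ERK at both one hour and one day while lowering FAK phosphorylation and slowing closure, for reasons not yet established. Other lines give conflicting results, which makes this a possibility to test in IEC-6.

Probe FAK-pY397 and total FAK, and base your verdict on that ratio. Measure both kinases at about an hour as well as at the endpoint, each against its own vehicle, and allow for either direction in the statistics. If pY397 is down, FAK is inhibited, however strong the ERK band looks.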